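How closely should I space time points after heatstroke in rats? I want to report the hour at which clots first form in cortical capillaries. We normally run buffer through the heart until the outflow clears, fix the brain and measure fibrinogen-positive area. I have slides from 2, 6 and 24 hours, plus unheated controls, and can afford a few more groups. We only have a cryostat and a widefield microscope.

Spend those animals on unperfused groups at your existing times. A flushed brain shows what was anchored firmly enough to stay, while the first coagula may still be circulating or barely attached. Closer spacing would only give you a more precise date for firm deposits.

Omit heparin, decapitate under deep anaesthesia, and promptly remove and halve each brain. Immerse it in cold 4% paraformaldehyde for about 24 hours, then cryoprotect. Retained plasma will stain for fibrinogen, so replace your area measurement with counts of discrete aggregates confirmed by fibrin-specific or platelet staining. Set the threshold on unheated, unperfused rats with the same delay to fixation, because blood also clots after death.

Compare each preparation with its own controls, using one value per rat. An early excess confined to unperfused brains suggests washout. Report first detectable coagula and first perfusion-resistant deposits separately, and go earlier if 2 hours is already positive.

Pilot this first, including fixation depth in the larger rat brain. The reasoning comes from limited mouse observations, and immersion is unvalidated for this purpose.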